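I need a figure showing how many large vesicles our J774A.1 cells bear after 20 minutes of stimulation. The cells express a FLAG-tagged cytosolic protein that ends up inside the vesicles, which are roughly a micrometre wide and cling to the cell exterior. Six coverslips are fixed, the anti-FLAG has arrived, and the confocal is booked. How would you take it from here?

Your antibody needs access, but a conventional detergent step would remove what you hope to count. A mixture as weak as 0.01% SDS and 0.004% Triton X-100 can dislodge fixed vesicles. Instead, cover the cells with 0.0015% SDS and 0.0006% Triton in room-temperature PBS for 8 minutes. Rinse once, very gently, and finish in detergent-free solutions. Label the axis "vesicles retained per cell," since up to about half, or somewhat more, may still be lost. The loss is poorly pinned down, so measure it with transmitted-light counts before and after staining.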